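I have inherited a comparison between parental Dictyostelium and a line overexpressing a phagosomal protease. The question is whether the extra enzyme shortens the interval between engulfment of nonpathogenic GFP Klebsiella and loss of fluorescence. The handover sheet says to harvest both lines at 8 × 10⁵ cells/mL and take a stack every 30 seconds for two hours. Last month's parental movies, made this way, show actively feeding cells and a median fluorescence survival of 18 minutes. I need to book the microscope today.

Would I see an acceleration if there were one? That becomes doubtful when controls finish in three to five minutes, as sparse cultures can, because only a few frames are left to gain. In that case I would grow both lines denser to slow the baseline. Our parent already takes 18 minutes, or 36 frames, so even a reduction by a third would span a dozen frames. I have plenty of room and will follow the sheet as written.

I will book eight independent sessions, each with both lines harvested at 8 × 10⁵/mL, and follow about 30 bacteria per line. Each clock starts at engulfment, and bacteria still glowing when their tracks end are censored. For every session I will draw Kaplan–Meier curves, take their areas over 0–75 minutes, and calculate 100 × parental area / overexpressor area. Values consistently above 100 across sessions will mean faster destruction. As usual, I will log harvest counts and confirm that the lines have similar phagocytosis and macropinocytosis rates.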